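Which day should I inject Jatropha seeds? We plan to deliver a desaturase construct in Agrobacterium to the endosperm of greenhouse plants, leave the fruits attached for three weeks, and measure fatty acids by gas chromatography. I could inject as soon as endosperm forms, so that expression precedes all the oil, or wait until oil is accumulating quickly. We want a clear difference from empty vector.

Best answer: Both options require a wounded organ to keep developing for weeks. The earlier you intervene, the more of its development you can influence, but the less able it may be to survive the treatment, possibly because its cells are still dividing. Your early option could therefore give ideal expression timing and no seeds to analyse, whereas waiting dilutes the effect with oil already made.

I would lean towards waiting, on limited evidence from castor, a relative. Castor seeds injected 20–30 days after pollination nearly all abort within 20 days. The best compromise is about 40 days, when oil synthesis is fastest, and even then 50–60% of fruits are lost, despite a dilute suspension and a second hole to release pressure.

For Jatropha this is only a suspicion, and the dates won't necessarily transfer. Tag flowers, dissect spare fruits to find the period of rapid oil filling, and pilot injections just before, during and just after it. Follow every group for the full three weeks, then choose the earliest age that leaves enough expressing survivors.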